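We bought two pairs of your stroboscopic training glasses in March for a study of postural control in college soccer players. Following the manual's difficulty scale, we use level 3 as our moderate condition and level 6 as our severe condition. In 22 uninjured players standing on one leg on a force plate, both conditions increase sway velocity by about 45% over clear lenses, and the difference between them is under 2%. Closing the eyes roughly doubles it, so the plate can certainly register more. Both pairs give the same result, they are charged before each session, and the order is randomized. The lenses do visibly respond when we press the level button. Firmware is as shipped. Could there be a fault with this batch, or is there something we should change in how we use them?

A batch fault is unlikely, given that both pairs respond and produce a clear effect. Most likely, levels 3 and 6 lie on a plateau. Higher levels typically lengthen only the dark interval, so they block more vision but also flicker more slowly, and are not an ordered dose. In healthy adults on one leg on a firm surface, sway tends to level off by about 50% occlusion, well short of closed eyes.

1. Check the timing first. Film each lens against a steady light at 240 frames per second and count clear and dark frames over ten cycles. With durations in seconds, the occluded fraction is dark / (clear + dark) and the frequency is 1 / (clear + dark). If the levels have identical timing or disagree with the specification, send the video to support for a reset or replacement.
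2. If the timing is right, pilot levels 1, 3, 6 and the maximum in about six players, with three 20-second trials each, plus clear lenses and eyes closed. Level 1 may be a better moderate condition if it blocks less than half the cycle, but going higher may add little.
3. If the results stay flat, the plateau is the likely reason, but rule out vision leaking around the frame or through the darkened lenses. Confirm that both lenses darken together, add side shields, and keep lighting moderate and constant.

Also count touchdowns by condition, because discarding failed trials can make the harder level look easier.

If no settings separate, use clear lenses, one strobe level and eyes closed, which already give you three distinct grades. Your existing data remain usable, but treat the levels as categories, labeled by measured clear and dark durations instead of moderate and severe.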